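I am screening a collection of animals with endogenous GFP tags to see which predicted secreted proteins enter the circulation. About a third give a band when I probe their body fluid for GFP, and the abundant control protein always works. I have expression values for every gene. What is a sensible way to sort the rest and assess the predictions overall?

Most people would sort by expression, excusing blanks from weak genes and rejecting blanks from strong ones. That is unsafe, because a heavily transcribed fusion can still misfold, stay inside cells or lose its GFP. Evidence on how well RNA predicts detection is thin. You can check with a Mann–Whitney comparison of your detected and undetected lines.

The more useful experiment is to give the assay proteins whose answer you know. Take five or more established circulating proteins, tagged like your candidates and similarly varied in abundance, size and processing. Collect, blot and score everything alike, using untagged animals to identify background and intracellular GFP animals to gauge leakage.

The proportion of known proteins that you fail to see estimates the false-negative rate. It may reach half or more even while your abundant control looks perfect. If only about a third of the known proteins appear, your predictions are performing about as well as real circulating proteins, within wide uncertainty. If a well-matched set nearly all appears, many predictions are probably wrong.

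File individual blanks as "not detected, inconclusive," and pursue important ones by enrichment.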